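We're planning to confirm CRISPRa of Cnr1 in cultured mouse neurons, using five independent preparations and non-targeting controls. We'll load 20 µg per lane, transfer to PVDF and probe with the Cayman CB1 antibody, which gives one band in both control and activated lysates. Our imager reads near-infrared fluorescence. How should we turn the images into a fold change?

Reducing a receptor blot to one number can conceal a response if that number includes material that doesn't respond. With the Immunogenes CB1 antibody, for example, activation can boost a weak 45 kDa band while leaving the dominant 33 kDa band alone, so the strongest band or the sum makes success look like failure. Findings differ among labs, and users of that antibody should check each band.

That mistake requires at least two bands to choose between or add together. Your antibody gives one, so ordinary densitometry is appropriate. Work within the linear range, draw the same box around the band in every lane, and subtract local background. Normalize to total protein, divide by the control mean, and report the fold change with its uncertainty across your five preparations.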